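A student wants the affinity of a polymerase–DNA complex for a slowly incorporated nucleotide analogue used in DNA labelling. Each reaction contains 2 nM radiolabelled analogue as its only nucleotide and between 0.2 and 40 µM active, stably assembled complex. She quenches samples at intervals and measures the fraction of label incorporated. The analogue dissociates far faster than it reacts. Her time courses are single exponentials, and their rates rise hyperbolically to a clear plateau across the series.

**1. How do these data arise?**

Each analogue molecule binds to and leaves polymerase–DNA complexes many times before it is incorporated. Binding therefore stays near equilibrium, and the observed rate equals the maximum incorporation rate multiplied by the fraction of analogue bound. Adding more complex raises that fraction until nearly all the analogue is bound, which produces the plateau.

**2. When can the midpoint of such a curve misrepresent affinity, and does that apply here?**

Trouble can arise when nucleotide is the excess reagent and is raised toward millimolar levels. A second molecule may then bind weakly and speed chemistry, pushing the midpoint to several times the net Kd without visibly spoiling the hyperbola. This explanation is inferred from one polymerase and one mismatch, but it is a reason to measure binding separately in that design.

Here the analogue stays at 2 nM, and complexes outnumber it at least a hundredfold. Essentially no enzyme carries two nucleotides, and nucleotide concentration never rises across the series. Activation by a second nucleotide cannot shape this curve. The other familiar difficulty, chemistry outrunning release, is also absent. She can read the midpoint as the net Kd in the ordinary way.

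**3. How should she finish the analysis?**

First, she fits each time course to F = A(1 − exp(−kobs × t)), where F is the fraction incorporated, A is its final value and t is time.

Second, she plots kobs against the active complex concentration, [C]. The trace analogue occupies so little complex that total and free concentrations are effectively equal.

Third, she fits kobs = kmax[C]/(Kd + [C]), inspects the residuals, and calculates confidence intervals for both parameters.

Finally, she reports kmax and the net Kd with the DNA, buffer and temperature used. This Kd includes any enzyme closure that equilibrates before chemistry. She needs no fluorescent reporter, blocked primer or extra kinetic branch.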